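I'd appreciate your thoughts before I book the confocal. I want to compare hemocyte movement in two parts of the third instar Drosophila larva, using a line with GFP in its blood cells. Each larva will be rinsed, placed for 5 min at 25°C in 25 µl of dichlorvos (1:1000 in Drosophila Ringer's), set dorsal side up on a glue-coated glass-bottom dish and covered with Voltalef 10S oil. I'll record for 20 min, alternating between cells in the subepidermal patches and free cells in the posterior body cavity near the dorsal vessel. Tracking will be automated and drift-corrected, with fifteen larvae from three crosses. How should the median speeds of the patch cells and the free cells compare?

I start with what the tracker measures, which is the displacement of a GFP spot between frames. For a patch cell, that reflects slow crawling, shape change and residual tissue motion. For a free cell, it mostly reflects hemolymph flow. If flow stopped, free cells would settle and both groups would look nearly stationary.

So I wonder whether dichlorvos could stop the heart. It inhibits acetylcholinesterase, and paralysis arises through the cholinergic central nervous system. The larval heartbeat is myogenic, so it does not need that circuitry. The rate may shift, and losing body-wall contractions will reduce mixing, but erasing the difference would require almost complete arrest. I think that unlikely after this brief exposure, particularly under oxygen-permeable oil. Even a halved flow should carry cells far faster than they crawl.

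Could something else mimic or hide the difference? Heartbeat can jiggle nearby attached cells, and drift correction won't remove all of that, but they will oscillate around fixed positions while free cells travel. Frame rate matters more. I would roughly estimate a few micrometres per minute at most for patch cells, against micrometres to tens of micrometres per second or more for cells in flow. Slow stacks would lose the fastest cells and bias the free-cell median downward, probably shrinking the gap without reversing it.

I expect the free cells to have a clearly higher median speed, probably by tenfold or more, with patch cells almost stationary. I would book the confocal, record free cells in single-plane bursts at around ten or more frames per second, and measure patch cells over longer intervals so that positional jitter isn't counted as speed. I would also confirm the heartbeat at the start and end, and report the speeds as those of immobilised larvae.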